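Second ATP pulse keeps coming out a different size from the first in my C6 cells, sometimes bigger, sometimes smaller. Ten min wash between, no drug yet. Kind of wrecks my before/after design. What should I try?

I'd check ATP delivery first. Desensitization should make the second response fairly consistently smaller, so variation in both directions suggests that the cells see a different stimulus each time, or that the dose sits on the steep part of the curve.

1. Run two mock pulses with fluorescein and compare their height and rise time. If they differ, fix the flow rate, bath volume and outlet position, and clear the tubing's dead volume before each pulse. If you're pipetting, add a large volume of 2x ATP instead of a small concentrated drop. Try buffer alone too, since shear can release ATP.

2. Do a quick dose response and use a concentration giving about 80% of maximum, probably somewhere between 10 and 100 µM. Near threshold, individual cells respond erratically. Keep pulses to 20 or 30 seconds, from one fresh working solution.

3. Let the cells settle under flow for 10 to 15 minutes, then give a priming pulse that you discard, as the first response is often the odd one. Keep the temperature steady and wash in calcium-containing buffer so the stores refill. If later responses now shrink consistently, extend the wash to 15 or 20 minutes.

4. Look at the raw baseline for bleaching, dye leakage or focus drift. Subtract background, give each pulse its own baseline, and close the shutter for most of the wash.

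Your existing traces may tell you where to start. If the whole field goes up or down together, suspect delivery, temperature or focus. If neighbouring cells go opposite ways, it's mostly cell variability, and averaging 30 or more per coverslip will help.

The pulses don't have to match for your design to work. Calculate the second to first ratio for each coverslip and compare drug with interleaved vehicle runs, using five or six vehicle runs to estimate the replicates you need. If that ratio still scatters too much, use one pulse per coverslip and compare separate groups.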